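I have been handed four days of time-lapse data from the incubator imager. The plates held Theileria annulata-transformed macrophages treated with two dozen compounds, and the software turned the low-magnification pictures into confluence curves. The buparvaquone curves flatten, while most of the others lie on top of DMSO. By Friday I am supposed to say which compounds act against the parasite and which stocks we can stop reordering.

What did this instrument actually see? It saw macrophages covering plastic. A compound can deplete Theileria about as much as buparvaquone does while those macrophages keep dividing for days, so extra time points won't settle anything. For now, the overlapping curves get the label "no effect on host growth; antiparasitic activity not determined."

I need a new plate with every compound on it, at 10 µM for 48 hours, beside DMSO and 50 ng/mL buparvaquone. I'll stain with DAPI and for H3K18me1, then use enough magnification to count parasite nuclei in at least 50 cells per condition, on three separate occasions.

My score will be 1 − (treated nuclei per cell / DMSO nuclei per cell). Any reduction beyond three standard deviations of the DMSO controls counts, whatever its curve looked like. I'll count hosts too, and where both fall I'll test uninfected cells, since plain toxicity also flattens a curve.

Friday's report can cover growth only. We should keep all the stocks until I have looked at the schizonts.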